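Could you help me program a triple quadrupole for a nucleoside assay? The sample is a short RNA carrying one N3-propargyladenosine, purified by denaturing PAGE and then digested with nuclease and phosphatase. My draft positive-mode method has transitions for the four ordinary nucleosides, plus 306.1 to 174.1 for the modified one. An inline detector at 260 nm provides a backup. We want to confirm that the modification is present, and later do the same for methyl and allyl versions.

Make m/z 296.1 your main precursor, because your draft could report a well-modified RNA as blank. Alkylation at N3 lets water attack C2 and open the ring. During denaturing gel purification, the propargyl adduct passes through that formamide (+56 Da) and loses the formyl group, so RNA that was +38 Da when crude ends up at +28 Da.

Program 296.1 for this aminoimidazole, 324.1 for the formamide and 306.1 for the intact adduct. Ribose loss predicts fragments at 164.1, 192.1 and 174.1, respectively, but check with a product-ion scan. Inject digests of crude, purified and unmodified RNA, since the pathway is inferred and its rate is unknown. If 306.1 survives purification, compare its retention time with N1, N6 and 2′-O standards.

Your UV backup is unreliable here, as the product appears to absorb weakly at 260 nm and can co-elute with guanosine. Instead, click some undigested RNA to biotin azide and look for a gel shift, because the alkyne survives.

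The methyl and allyl versions convert only partly, so give each of them three channels too.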